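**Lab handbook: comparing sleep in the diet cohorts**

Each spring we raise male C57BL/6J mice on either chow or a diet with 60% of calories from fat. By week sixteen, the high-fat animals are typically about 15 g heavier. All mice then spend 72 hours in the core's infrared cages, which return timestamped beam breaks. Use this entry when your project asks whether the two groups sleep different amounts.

1. **Book EEG/EMG for both groups.** Obese mice sleep an hour or two longer daily, particularly after dark, and treating 40 seconds without a beam break as sleep can make that excess vanish.
2. **Do not try to rescue beam scoring with nearby thresholds.** Settings of 20, 30 and 50 seconds fail too, so a consistent null is no comfort. Longer settings and other sensors remain untested.
3. **Report the core's files as locomotor activity.** Give counts per mouse by phase and two-hour bin, noting that they cannot settle the sleep question. Diet can alter sleep without altering movement to match.
4. **Supply bedding and nesting material, and track weight.** Tethered mice in sparse cages may fail to gain normally, which undermines the comparison.
5. **Validate any substitute against simultaneous EEG in each group and phase.** No correction factor exists. Compute proxy minus EEG sleep per mouse, then subtract the lean mean from the obese mean. This is your comparison's error, and it must be small beside the expected effect. Confirm tuned thresholds in other mice.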